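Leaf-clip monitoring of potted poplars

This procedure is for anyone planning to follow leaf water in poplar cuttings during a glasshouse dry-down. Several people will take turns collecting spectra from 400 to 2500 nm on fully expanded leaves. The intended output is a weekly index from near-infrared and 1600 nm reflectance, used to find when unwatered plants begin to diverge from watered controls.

A clip spectrum is made of light returned from whichever side of the leaf faces the probe. In durum wheat flag leaves, the lower side reads wetter on 1600 nm indices. If poplar's sides also differ, a change of operator could imitate drying.

1. Log the face with every scan, so that unlike readings can be separated.
2. In a pilot, scan both faces of about 20 leaves each from the wettest and driest treatments. Poplar need not follow wheat, even in direction.
3. Calculate (NIR − R1600)/(NIR + R1600) from reflectance, and fit PROSPECT 5 to each spectrum for equivalent water thickness. The latter shows no detectable face effect in durum flag leaves, making it the candidate for rescuing mixed scans.
4. For each measure, compare the paired face difference with the treatment difference. If it is a meaningful fraction, never pool faces on that measure, because orientation would distort the drought response.
5. Keep the weekly series comparable by having everyone on the rota scan the upper face, and calculate the index from those scans alone.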